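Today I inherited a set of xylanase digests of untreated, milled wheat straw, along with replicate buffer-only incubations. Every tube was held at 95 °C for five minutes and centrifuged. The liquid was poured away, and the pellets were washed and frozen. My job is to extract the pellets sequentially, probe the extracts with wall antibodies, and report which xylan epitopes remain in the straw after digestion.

Does the heat step compromise anything I need? It would concern me if I were profiling the digest liquid from untreated straw. There, a few minutes of heating can strip out much of the soluble arabinogalactan and rhamnogalacturonan-I signal, probably because those glycans come down with precipitating protein. For that purpose I would want samples that had been chilled, clarified and frozen.

My samples are the washed solids, however, and my target is xylan still held in the wall. Brief heating barely changes the antibody profile of untreated solid residue. The heat stop was a reasonable choice, and these digests do not need repeating.

I will go ahead with the usual extraction series, keeping the ratio of extractant to solid the same throughout. I will measure total sugar in each extract, coat equal amounts of sugar per well, and run the antibody panel. Then I will compare digested and buffer-only straw fraction by fraction, reporting the sugar recovered alongside the xylan signals and judging differences against the spread among replicates.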